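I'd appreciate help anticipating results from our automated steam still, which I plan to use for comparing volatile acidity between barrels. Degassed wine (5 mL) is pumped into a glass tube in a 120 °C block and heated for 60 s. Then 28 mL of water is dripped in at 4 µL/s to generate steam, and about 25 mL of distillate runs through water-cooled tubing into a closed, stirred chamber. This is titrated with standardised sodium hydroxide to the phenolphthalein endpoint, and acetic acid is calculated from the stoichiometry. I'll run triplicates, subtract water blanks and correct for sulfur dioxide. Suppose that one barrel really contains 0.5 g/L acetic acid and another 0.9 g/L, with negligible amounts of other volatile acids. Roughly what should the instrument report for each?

Let's follow an acetic acid molecule into the tube. At wine pH, around 3.5, it spends about 95% of its time protonated and able to evaporate. The first minute mostly warms it and starts driving off ethanol. Then comes a long wait, because 28 mL at 4 µL/s takes nearly two hours. Its surroundings stay near 100 °C while they are wet, and it is chemically stable there. Once condensed, it sits in a closed chamber, still titratable.

Our main worry is whether it leaves the tube at all. Acetic acid is somewhat less volatile than water, and its concentration in the condensed vapour is roughly 0.7 times that in the liquid. We therefore wash it out exponentially, with the fraction remaining about exp(−0.7 × distillate volume/pool volume). Collecting 25 mL from a steady 5 mL pool leaves about 3%. We put in 33 mL altogether, so the pool could grow towards 8 mL, leaving nearer 7%. Imperfect contact with the steam could add a little to that. To lose a third, we would need stripping to be less than half as effective as we estimate, and such slow boiling gives it plenty of time to equilibrate. Any loss is also proportional, so both barrels lose the same fraction.

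Could our molecule arrive with company? Carbon dioxide would consume hydroxide, but degassing, the closed chamber and the blanks should leave little error. Lactic acid is far less volatile and should add little unless the tube spatters or bakes dry.

We should expect readings near the true values and probably a few to ten percent low, roughly 0.45–0.49 g/L and 0.82–0.88 g/L. That means about 0.4 and 0.7 mL of 0.1 M hydroxide, with the 1.8-fold difference preserved. The barrel comparison should work, and a spiked wine would give us the exact recovery if absolute values matter.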